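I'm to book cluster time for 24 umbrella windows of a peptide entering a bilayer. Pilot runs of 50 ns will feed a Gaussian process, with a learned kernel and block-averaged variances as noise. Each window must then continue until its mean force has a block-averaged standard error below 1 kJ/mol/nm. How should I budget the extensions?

One uncertain input is pinned while other parameters float, and floating parameters soak up whatever the pinned one gets wrong. Brain scans squeezed into too few networks probably acquire false connections that way. Here, noise that omits model mismatch could shorten the length scale and spoil the pilot profile.

To upset my booking, though, that error would have to reach the stopping rule. My rule uses standard errors taken straight from the trajectories, and no fitted length scale can change those.

I'll budget as usual. Once blocks exceed the correlation time, standard error falls with the square root of duration. A window at twice the target would need about 200 ns altogether, so I'd book another 150 ns.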